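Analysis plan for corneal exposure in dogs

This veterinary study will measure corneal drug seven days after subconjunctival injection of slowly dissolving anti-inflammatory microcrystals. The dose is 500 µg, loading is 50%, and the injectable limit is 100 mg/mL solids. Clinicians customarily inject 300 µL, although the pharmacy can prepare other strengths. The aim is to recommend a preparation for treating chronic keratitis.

The primary comparison will be 300 µL against the minimum feasible volume, calculated as dose/(loading × solids limit), or 10 µL. Testing only the customary volume could understate achievable exposure severalfold. Although a wide bleb offers more absorbing surface, it may also feed more drug into conjunctival blood and lymph. We therefore predict higher levels with 10 µL, recognising that evidence is sparse and may not transfer to dogs.

The arms will differ only in saline. Expelled doses will be assayed beforehand, depots placed anteriorly, and reflux logged. Quantification limits for drug and active metabolites will suit the 300 µL arm.

We will compare mean natural-log concentrations and exponentiate the difference and its 95% confidence limits. Group size will be 1 + 16(s/ln R)², giving roughly 80% power at two-sided 5% significance. An assumed log standard deviation s of 0.7 and ratio R of 3 require eight animals, subject to pilot revision.

Additional early and late measurements of residual depot will examine whether any deficit is immediate or develops through clearance.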